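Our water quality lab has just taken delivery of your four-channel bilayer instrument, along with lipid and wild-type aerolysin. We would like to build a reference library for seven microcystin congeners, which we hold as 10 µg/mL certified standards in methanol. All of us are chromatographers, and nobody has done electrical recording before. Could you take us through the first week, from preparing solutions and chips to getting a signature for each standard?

On day one, run the model cell and prepare filtered 1 M and 4 M KCl with 10 mM Tris, pH 7.5. Assuming your lipid is DPhPC, dissolve it at 10 mg/mL in octane.

On day two, wet the chips and practise painting sparingly until membranes meet the specified capacitance and hold 160 mV.

On day three, add aerolysin (trypsin-activated if supplied as proaerolysin) in nanogram portions. One pore gives roughly 50 pA at 100 mV in 1 M. Then exchange into 4 M.

On day four, record a methanol blank, then MC-LR added on the aerolysin side, checking which polarity gives events. Your standards are about 10 µM, so dilute 200-fold to 50 nM in the chamber, or at least 400-fold for MC-LY and MC-LW. Excess can cause two-level blockades that fail to clear, so if events are sparse, inspect the trace and dilute if you see these.

From day five, collect 1,000 events per congener on three pores, plotting blockade depth against duration. Use 160 mV throughout if you have MC-LF, MC-LY or MC-LW, which linger too long at 100 mV to give enough events. Check blanks for carryover, and expect to continue into week two.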